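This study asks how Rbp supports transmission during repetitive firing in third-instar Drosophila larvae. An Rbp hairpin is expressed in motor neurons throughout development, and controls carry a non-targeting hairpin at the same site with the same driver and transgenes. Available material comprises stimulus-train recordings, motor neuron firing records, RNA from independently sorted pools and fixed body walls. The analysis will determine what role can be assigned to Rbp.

Conventional validation confirms target loss and screens predicted off-targets, but it overlooks partners that decline along with the target. Under sustained Rbp RNAi, synaptic Unc-13A can approach the level left by direct knockdown.

The primary expression outcomes will therefore be Rbp, unc-13, cac and Rim. Because firing is also analyzed, secondary outcomes will be Shaker, Shab, Hk, qvr and SKIP, with para included to reveal any general decline. Reporter and Dicer-2 levels will be checked for comparability.

Relative expression will equal the per-cycle amplification factor raised to (control Ct − knockdown Ct), divided by the geometric mean of the corresponding αTub84B and EF1α values. Between-pool variance will set the replication needed to detect a 30% loss. A partner will count as preserved only when its lower confidence limit exceeds 0.70.

For reduced partners, immunofluorescence will be summed within each Brp punctum, and the phenotype will be attributed to a combined perturbation. Since the mechanism is unproven, a non-overlapping hairpin will test for off-target silencing, and partner restoration will test causal contribution.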